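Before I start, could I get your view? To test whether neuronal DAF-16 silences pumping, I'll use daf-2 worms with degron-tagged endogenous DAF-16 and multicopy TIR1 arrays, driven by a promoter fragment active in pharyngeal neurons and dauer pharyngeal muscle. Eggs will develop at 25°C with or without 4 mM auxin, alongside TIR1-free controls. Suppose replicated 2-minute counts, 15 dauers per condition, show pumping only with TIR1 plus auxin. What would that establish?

Auxin-induced degradation removes the tagged protein wherever TIR1 is present, so the experiment is only as tissue-specific as the promoter. Yours is active in pharyngeal neurons and dauer pharyngeal muscle. Could the muscle expression be too weak or late to matter? I wouldn't count on it. TIR1 acts catalytically, the arrays are multicopy, and auxin is present throughout, including when you score. And this is the very muscle that pumps, so losing DAF-16 there could plausibly restore pumping by itself.

Your controls rule out auxin alone and TIR1 alone, but neither separates the two tissues, and counting more worms won't either. The result would establish that DAF-16 is needed somewhere in the TIR1-expressing cells for pumping to be silenced. It wouldn't single out neurons, or distinguish a developmental role from an ongoing one.

Before starting, I'd switch to a neuronal driver checked for absence from dauer muscle, and add a pharyngeal muscle line, such as myo-2::TIR1, confirming where DAF-16 disappears in each. Pumping after neuronal depletion, with muscle DAF-16 intact, would support your claim.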